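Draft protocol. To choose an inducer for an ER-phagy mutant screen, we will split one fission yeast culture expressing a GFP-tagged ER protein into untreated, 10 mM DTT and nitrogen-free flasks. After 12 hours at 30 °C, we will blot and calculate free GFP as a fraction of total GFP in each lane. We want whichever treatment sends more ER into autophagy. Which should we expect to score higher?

Comments. Uneven loading is the obvious worry, but a ratio within each lane takes care of it. More troubling is that stressed cells must process the reporter before anything registers. A treatment that hinders processing will look like a weak inducer. In leukaemia cells, a drug that blocks lipid attachment to proteins seems to halt differentiation, probably because markers cannot reach the surface, although the gene programme proceeds.

Here the processing is vacuolar proteolysis, which DTT can inhibit. Starvation may therefore score higher even if DTT captures more ER, and you could discard the better inducer. Evidence for this reversal is thin, and its cause unproven, so test it without relying on cleavage:

1. Repeat the three conditions for 12 hours in fusion-defective *fsc1Δ* cells.
2. Fix with 1% glutaraldehyde and 4% potassium permanganate for electron microscopy.
3. Rank by double rings (autophagosomes enclosing membrane) per cell, scoring over 50 cells per condition.
4. If the screen moves to budding yeast, where DTT-driven uptake bypasses autophagosomes, image vacuolar delivery instead.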